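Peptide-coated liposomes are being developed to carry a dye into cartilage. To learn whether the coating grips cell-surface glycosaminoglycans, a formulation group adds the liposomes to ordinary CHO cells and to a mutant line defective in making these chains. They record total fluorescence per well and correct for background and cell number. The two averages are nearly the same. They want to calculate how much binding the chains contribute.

Let a cell without the chains bind an amount B, and let the chains add G. The parental mean is then P = B + G.

Simple subtraction assumes that every cell in the mutant flask lacks the chains. Yet producing cells can be present at low passage and dominate within weeks. If they form a fraction f and bind like the parent, the mutant mean is

M = (1 − f)B + f(B + G) = B + fG.

Therefore P − M = (1 − f)G. At f = 0.9, nine tenths of the effect vanishes. A small difference could mean small G or large f, and replicate wells cannot distinguish these because they share f.

We must therefore measure f separately, cell by cell. Stain both lines for heparan sulfate at the assay passage and inspect live-cell flow histograms against a secondary-only control. If the mutant is mixed, bring f to zero by plating 0.5–1 cell per well and screening single colonies for a negative clone. Measure liposome binding on ice by flow in that clone and a positive sibling. Subtract their respective unstained medians, and the remaining difference estimates G.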